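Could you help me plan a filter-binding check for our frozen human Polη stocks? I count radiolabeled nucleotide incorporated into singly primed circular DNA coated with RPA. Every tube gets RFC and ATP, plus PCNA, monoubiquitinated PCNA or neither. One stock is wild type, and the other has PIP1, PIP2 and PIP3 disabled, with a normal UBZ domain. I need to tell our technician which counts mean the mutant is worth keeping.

Keep it if its clamp-free counts match a trusted preparation and both clamps lower them.

Subtract an enzyme-free blank throughout, then divide counts with each clamp by counts with neither. Look for mutant ratios under one, alongside wild-type ratios over one.

Requiring steady counts or a ubiquitin boost would waste sound stock. Once loaded, PCNA probably hinders this mutant's access to the primer terminus, and the UBZ only helps when some PIP box survives.

This expectation rests on sparse gel observations, so calibrate your counting limits using authenticated protein.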